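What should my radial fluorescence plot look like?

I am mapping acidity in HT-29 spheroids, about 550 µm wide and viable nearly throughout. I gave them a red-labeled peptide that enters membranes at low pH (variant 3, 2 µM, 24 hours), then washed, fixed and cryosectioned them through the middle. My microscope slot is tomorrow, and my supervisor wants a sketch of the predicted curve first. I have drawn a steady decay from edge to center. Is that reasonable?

Redraw it with the highest signal in the middle. With this pHLIP exposure, the outermost 50 µm should be moderately bright from adsorption, the next 50 µm or so dimmer, and the core far brighter than either. A decay curve accounts only for delivery. In acidic tissue, inserted peptide appears to be retained, so even weak insertion adds up over 24 hours.

This shape is not established across cell lines, so run non-inserting K-pHLIP in parallel. Similar rim staining with a dark control core supports reading your central signal as acidity.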